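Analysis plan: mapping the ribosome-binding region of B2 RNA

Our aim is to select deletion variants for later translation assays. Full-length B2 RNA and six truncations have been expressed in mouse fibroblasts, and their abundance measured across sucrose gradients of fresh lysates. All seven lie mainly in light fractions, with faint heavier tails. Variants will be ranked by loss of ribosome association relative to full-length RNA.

Ranking will await new gradients, because dissociation in native or lightly fixed samples can make binders resemble nonbinders. Cells expressing full-length RNA will receive 0, 0.5, 1, 2 or 3% formaldehyde for 10 minutes at room temperature, followed by glycine and lysis by sonication, which cross-linked polysomes withstand. Our score will be signal from 40S downward through the gradient divided by total signal. All variants will then receive the dose where this score plateaus, capped by efficient lysis and regardless of peak broadening. We anticipate roughly 2%, although its suitability for B2 needs this check.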